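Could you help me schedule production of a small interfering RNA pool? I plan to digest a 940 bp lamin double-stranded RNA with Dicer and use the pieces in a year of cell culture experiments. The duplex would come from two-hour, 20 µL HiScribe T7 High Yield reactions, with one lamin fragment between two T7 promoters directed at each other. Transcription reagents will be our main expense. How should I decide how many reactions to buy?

Your promoters face each other, which inflates the reaction count. With this kit, outward-facing promoters, each transcribing its own copy, give about three to seven times more duplex.

Clone two identically oriented lamin copies around outward-pointing T7 promoters spaced 225 bp apart, with three terminators beyond each copy. Verify both copies, linearize the backbone, transcribe, treat with DNase, trim with RNase T1 and purify.

Dice one reaction's product and measure the recovered small RNA. Divide your annual requirement by that amount, round up, and buy that many reactions.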